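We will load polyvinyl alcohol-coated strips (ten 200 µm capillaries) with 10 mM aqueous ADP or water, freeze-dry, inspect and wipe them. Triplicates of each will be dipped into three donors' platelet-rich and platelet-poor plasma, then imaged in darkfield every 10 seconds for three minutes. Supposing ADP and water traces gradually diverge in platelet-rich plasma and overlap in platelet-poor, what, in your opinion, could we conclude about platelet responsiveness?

My first question is whether the dried ADP could change the darkfield signal by itself. Undissolved residue or bubbles would scatter light, and gradual dissolution could produce a drifting trace. But that should also happen in platelet-poor plasma, where the ADP and water traces overlap. To explain the divergence, a reagent artefact would have to be substantial in one plasma and undetectable in the same donor's other plasma. With a small amount of very soluble material, I find that unlikely. Platelet settling is also a poor explanation, since it is slow over three minutes and the water strips control for it.

Next I wonder which platelet response I would be seeing. ADP causes both shape change and aggregation, and both alter scattering. Filling provides some mixing, but there is no continued stirring, so I would not assume the signal matches conventional aggregometry. Gradual divergence is compatible with small aggregates forming, although shape change could contribute. Either would still be a real response to ADP.

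I would therefore conclude that these donors' platelets respond to the dried ADP, and that the strips detect this optically within three minutes. Because the nominal 10 mM loading is far above ordinary activating concentrations, this shows responsiveness to a strong stimulus, without establishing normal sensitivity or ranking the donors. If I wanted to call the signal aggregation specifically, I would check that an integrin αIIbβ3 blocker such as eptifibatide suppresses it, since that blocks aggregation while sparing shape change.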